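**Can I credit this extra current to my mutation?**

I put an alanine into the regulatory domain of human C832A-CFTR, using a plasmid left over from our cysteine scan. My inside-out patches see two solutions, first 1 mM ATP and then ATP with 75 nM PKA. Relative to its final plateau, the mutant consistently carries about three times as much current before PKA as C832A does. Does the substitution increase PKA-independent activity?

Compare the leak-subtracted ratio I(ATP)/I(after PKA) between the constructs across patches. If the difference is significant, then yes.

A threefold effect in C832A is suspect when it follows cytoplasmic MTSET, which can roughly triple the parent's own current. Likewise, 50 µM MTSES can inhibit that parent strongly and permanently. Reports are mixed, so check the parent yourself if you ever use either reagent.

Your patches received only ATP and PKA, so neither effect can have occurred. Both constructs share C832A, and you can attribute the difference to your substitution as usual.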